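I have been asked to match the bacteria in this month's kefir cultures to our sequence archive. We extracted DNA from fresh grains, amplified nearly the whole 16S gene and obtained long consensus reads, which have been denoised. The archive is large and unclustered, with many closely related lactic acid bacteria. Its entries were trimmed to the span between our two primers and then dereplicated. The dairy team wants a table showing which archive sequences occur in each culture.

A hasty table could name one archive entry when several fit the reads equally well. That happens when near-identical references differ only at bases nobody sequenced. With unclustered Greengenes, even six short regions covering most of the gene single out only around 40% of entries.

Do I have any unread bases that could hide such a difference? My reads run from primer to primer, and the archive was cut to that same span before duplicates were removed. Any two entries therefore differ somewhere that I have read. However crowded the archive is, an exact full-span match can point to only one entry.

I will use the usual procedure. I will orient the denoised sequences, remove primers and chimeras, and look for exact matches over the entire span. Then I will total the reads for each matched entry in each culture, listing unmatched variants separately and checking the blanks.

The table will name individual archive sequences. I will label them as 16S variants, since different strains can share one and a single genome can carry several.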